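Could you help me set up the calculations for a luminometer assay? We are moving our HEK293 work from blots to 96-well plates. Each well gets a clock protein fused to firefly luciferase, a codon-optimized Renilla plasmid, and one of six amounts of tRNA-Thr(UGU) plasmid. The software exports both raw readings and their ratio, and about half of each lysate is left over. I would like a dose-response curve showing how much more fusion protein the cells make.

Export the raw readings and use the leftover lysate for a total protein assay. That matters more than anything else below, because the automatic ratio assumes that Renilla is unaffected by your treatment.

Optimization does not secure that assumption. In HEK293 cells, this scarce tRNA boosts optimized GFP, although almost all of its threonine codons are assigned to a different tRNA. I can't say that Renilla will follow, as the evidence is limited to particular constructs. But if it doubled while your fusion rose fivefold, the software would show only 2.5-fold.

1. Confirm the tRNA's abundance in your cells by measurement, without relying on gene copy number. Count all four threonine codons in both constructs, including the firefly portion, as possible sources of a response.
2. Lay out the doses with a zero-dose control, balancing DNA with empty vector. Use only one tRNA gene per series, because several may compete for expression.
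3. Add wells that receive Renilla and each tRNA dose without the fusion, which could itself influence Renilla. Run an unrelated tRNA separately to check specificity.
4. Subtract background from both light readings. Measure each well's protein with an assay compatible with your lysis buffer.
5. Divide firefly counts by micrograms of protein, then by the mean of that quantity in the zero-dose wells. This is your dose-response curve.
6. Build a Renilla curve in exactly that way and plot it alongside. If it is level, you may use the automatic ratio. If it climbs, the ratio tells you only which construct responds more.
7. Repeat with independent transfections and average, since protein content cannot reveal how much DNA entered. Quantify plasmid uptake if you suspect a consistent difference.
8. In sister wells, measure both mRNAs against an endogenous transcript and calculate output per mRNA. Polysome profiles can add support if you want to claim an effect on translation.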